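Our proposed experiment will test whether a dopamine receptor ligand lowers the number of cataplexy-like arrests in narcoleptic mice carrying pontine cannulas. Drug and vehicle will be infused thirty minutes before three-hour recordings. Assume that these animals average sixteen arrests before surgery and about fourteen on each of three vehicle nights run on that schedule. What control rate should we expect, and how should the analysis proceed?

We expect about fourteen arrests per control session. Pontine cannulation with vehicle infusion can nearly abolish arrests in narcoleptic mice, which undermines suppression studies planned from unoperated counts. Here, however, the planning figure already comes from implanted animals receiving vehicle on the intended schedule. Their arrests are frequent and stable, so standard planning applies, just as it does for intraperitoneal dosing.

The sample size will be calculated for a paired comparison, taking a fall from fourteen to seven as the effect of interest. The repeated vehicle nights will supply the within-mouse variability, with some allowance for differences in drug response.

Each mouse will receive drug and a fresh vehicle infusion in random order, four or five days apart, with handling unchanged. A scorer unaware of treatment will count arrests. We will report the ratio of drug to vehicle rates and its 95% confidence interval from a count model that accounts for mouse and period.

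We will proceed from fourteen arrests per session, with no discount and no further pilot.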